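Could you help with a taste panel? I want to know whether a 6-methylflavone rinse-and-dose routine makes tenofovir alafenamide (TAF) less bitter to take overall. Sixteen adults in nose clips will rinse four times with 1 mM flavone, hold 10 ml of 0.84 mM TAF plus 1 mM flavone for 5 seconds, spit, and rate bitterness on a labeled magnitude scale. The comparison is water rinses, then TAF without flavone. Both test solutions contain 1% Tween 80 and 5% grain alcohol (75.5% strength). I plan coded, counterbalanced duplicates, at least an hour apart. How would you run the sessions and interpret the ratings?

The outcome of interest is the total bitterness of taking the dose. The flavone might taste bitter itself and offset some suppression of TAF, but a patient would taste that too, so it belongs in the rating. Even a contribution large enough to erase the benefit would correctly show that the routine doesn't help. A flavone-only arm would be needed only to explain why.

Lingering bitterness or blockade could carry into the next trial. After a five-second exposure and spitting, an hour should leave little, and counterbalancing spreads any remainder across conditions. Tween and alcohol are matched in the rated solutions, so they should contribute little to the difference.

The design can therefore run as planned. Train participants on the scale, exclude food, coffee and smoking for an hour beforehand, and confirm a neutral mouth before each trial. Use fresh, fully dissolved solutions at one temperature, with identical rinse volumes and timing, and collect ratings immediately after spitting. Note any unpleasantness from the rinses as well. Average each person's duplicates and compare the sixteen pairs, usually on a log scale, reporting the percentage change and its confidence interval. Lower ratings mean the routine makes TAF less bitter overall, similar ratings mean no demonstrated net benefit, and higher ratings mean it makes the dose worse.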